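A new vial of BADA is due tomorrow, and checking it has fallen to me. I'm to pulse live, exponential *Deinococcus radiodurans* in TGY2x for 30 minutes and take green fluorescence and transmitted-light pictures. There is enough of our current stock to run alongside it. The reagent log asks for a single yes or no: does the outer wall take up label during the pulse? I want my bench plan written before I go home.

This organism and this pulse length make me think of dark septa. BADA can outline a pair while leaving the wall between the sisters unlabeled, even though that wall later expands. That matters when someone counts cells, locates septa or maps growth, and for any of those jobs I would add Nile Red.

The log, though, asks only about uptake in the outer wall, which BADA labels under these conditions. If I mistook two sisters for one cell, their perimeter would be just as green and my answer would be the same. BADA alone is enough, so tomorrow goes like this.

1. I'll split one exponential culture into three tubes, for the new vial, the current stock and no dye. The current stock will tell me whether the cells and microscope are behaving, and the undyed tube will show the background.
2. I'll bring the two labeled tubes to 31 µM BADA and give the third the same volume of solvent. All three get 30 minutes at 30 °C with agitation.
3. I'll rinse each in fresh medium so that free dye doesn't obscure the cell edges, then mount aliquots immediately.
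4. I'll focus in transmitted light to limit bleaching, set the green exposure on the current stock without saturating it, and photograph several fields from every tube at those settings.
5. I'll look for green rims that follow the outer edges and stand clearly above the undyed background. If neither stock gives rims, I'll check the culture and optics and repeat before blaming the delivery. If only the current stock gives them, the new vial gets a no.

The appearance of the septa has no bearing on that verdict. I'll run the single-dye test and enter a yes if the new vial gives clear outer-wall labeling.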